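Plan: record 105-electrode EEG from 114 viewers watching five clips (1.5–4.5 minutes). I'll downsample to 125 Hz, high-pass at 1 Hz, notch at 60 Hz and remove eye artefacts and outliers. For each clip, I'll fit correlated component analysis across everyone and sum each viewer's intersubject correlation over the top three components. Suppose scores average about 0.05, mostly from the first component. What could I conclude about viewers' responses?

From a viewer's seat, each clip is a stream of cuts, movements and sounds, arriving at the same moments as for everyone else. Each event evokes a small cortical response on top of much larger private activity. Attention may drift over a few minutes, but that generally weakens synchrony, and activity during the waits between clips is not scored.

One concern is that fitting 105 weights and scoring the same data will extract positive correlation even from unrelated brains. That bias exists, but one set of weights must serve all 114 viewers, or 6,441 pairs. The shortest clip supplies 11,250 samples, perhaps 2,000 of them effectively independent. The largest chance correlation is roughly twice the square root of the ratio of electrodes to independent samples, divided by the number of viewers, which gives about 0.004. Three components would sum to roughly 0.01, and less for longer clips. Reaching 0.05 would require only about a hundred independent samples per clip, which is implausible after a 1 Hz high-pass. Chance would also produce three similarly sized components, whereas here the first dominates.

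Viewers also tend to blink and shift their gaze at similar moments, so residual eye signals could be shared. To explain the result, these would have to dominate the first component after artefact removal. That is unlikely, and would show as a scalp pattern concentrated around the eyes.

The supported conclusion is that the clips evoke reliable, time-locked neural responses shared across viewers, mostly captured by one spatial pattern. A score of 0.05 is modest but ordinary for unaveraged EEG, and fitting bias should contribute only a minor part, which circularly shifting each record and refitting would quantify. Higher-scoring viewers follow the group response more closely, although the score alone does not separate sensory drive from attention or establish shared enjoyment or interpretation.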